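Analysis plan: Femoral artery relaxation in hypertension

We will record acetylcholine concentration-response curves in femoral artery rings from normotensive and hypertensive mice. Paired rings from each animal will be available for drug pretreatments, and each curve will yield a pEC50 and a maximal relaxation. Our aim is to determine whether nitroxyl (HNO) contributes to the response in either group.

All buffer will contain 26 µM EDTA. Without chelation, recently added 3 mM L-cysteine can miss a known HNO donor in healthy rat mesenteric arteries, and EDTA restores detection. Because mice may differ, and diseased vessels cannot validate healthy ones, each group will receive acetylcholine and the donor Angeli's salt separately, with and without cysteine (3 mM, five minutes). Unchanged curves will be deemed uninformative unless that group's Angeli's salt response is inhibited. We will define inhibition as reduced pEC50 or reduced maximum, and treat it as support for HNO, short of proof.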